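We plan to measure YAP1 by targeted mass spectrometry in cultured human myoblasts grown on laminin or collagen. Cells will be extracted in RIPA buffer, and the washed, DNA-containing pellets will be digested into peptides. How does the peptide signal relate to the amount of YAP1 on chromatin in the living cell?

The RIPA extract is discarded before measurement. Signal is therefore proportional to starting chromatin YAP1 multiplied by the fraction surviving extraction. In human muscle cultures, RIPA washes YAP1 out, so that fraction is small and a faint signal says little about the starting amount.

To raise it, crosslink intact cells with 1 mM dithiobis(succinimidyl propionate), or DSP. This may add trapped, unbound YAP1, so the signal measures retention.

Location alone needs only ordinary fractionation, checked by immunofluorescence because labs' results differ. For these washed pellets, crosslink before lysis.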